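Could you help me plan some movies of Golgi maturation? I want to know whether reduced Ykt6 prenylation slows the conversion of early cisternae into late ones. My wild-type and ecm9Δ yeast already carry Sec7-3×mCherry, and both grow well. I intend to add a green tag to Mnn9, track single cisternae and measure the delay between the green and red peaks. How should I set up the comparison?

Change the green marker first, since every delay depends on it. Mnn9 belongs to the glycosylation pathway that ecm9Δ impairs, so even these healthy-looking cells may not tolerate the fusion. Their Golgi also holds less Mnn9, so faint cisternae could escape tracking, whatever the tag's size.

Start with Yol107w-3×EGFP, which this mutant accepts. Its suitability as an early marker still needs checking, so confirm overlap with Anp1 in wild type. Then compare total and punctate signal between strains, and check that it precedes Sec7 in each. Only then measure peak-to-peak delays, including an ECM9-restored control.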